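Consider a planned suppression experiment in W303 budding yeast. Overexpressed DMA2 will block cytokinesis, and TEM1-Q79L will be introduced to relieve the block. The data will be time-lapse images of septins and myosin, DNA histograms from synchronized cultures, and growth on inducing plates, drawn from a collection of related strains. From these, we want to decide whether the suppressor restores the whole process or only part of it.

A flow cytometer counts two attached cells as one particle. A culture released from G1 therefore moves from 1C to 2C and returns to 1C only if its cells separate. Septin clearance and ring constriction come earlier, so neither guarantees that return. Nor does growth, because a population can expand without separating on schedule.

It follows that these are four distinct outcomes, and that one can be borrowed from a related strain only if the genetic difference leaves it unchanged. Here BUD4 changes it. W303 carries a truncation that may be repaired for septin imaging. TEM1-Q79L restores clearance and growth with both alleles, but fully restores division by cytometry only with the truncated one. Movies of repaired cells plus histograms of unrepaired cells thus imply a complete rescue that the filmed cells lack.

The procedure follows from requiring all four outcomes of one strain.

1. Confirm the BUD4 allele of the strain to be filmed, and select wild-type and defect-only controls that match it.
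2. After roughly 90 minutes of induction, record Shs1-mCherry and Myo1-GFP at 2-minute intervals for 2 hours at 30 °C. Score clearance and constriction separately, and assess growth on plates.
3. Run cytometry on those same strains, which is the decisive step. Arrest raffinose cultures in G1, add 1% galactose 30 minutes before release into raffinose plus galactose at 30 °C, and sample through division.
4. If 1C returns normally with the suppressor but not in the defect-only control, report rescue in that background and build nothing further.
5. If the suppressed strain also lacks the peak, digest the walls to test for simple attachment. Then compare defect-only and suppressed strains carrying the truncation. A deletion cannot stand in for it, because deletion alone clears septins in most DMA2-overexpressing cells.
6. Attribute the shortfall to BUD4 only if rescue differs between alleles, and report partial rescue for a strain that constricts and grows without regaining 1C normally.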